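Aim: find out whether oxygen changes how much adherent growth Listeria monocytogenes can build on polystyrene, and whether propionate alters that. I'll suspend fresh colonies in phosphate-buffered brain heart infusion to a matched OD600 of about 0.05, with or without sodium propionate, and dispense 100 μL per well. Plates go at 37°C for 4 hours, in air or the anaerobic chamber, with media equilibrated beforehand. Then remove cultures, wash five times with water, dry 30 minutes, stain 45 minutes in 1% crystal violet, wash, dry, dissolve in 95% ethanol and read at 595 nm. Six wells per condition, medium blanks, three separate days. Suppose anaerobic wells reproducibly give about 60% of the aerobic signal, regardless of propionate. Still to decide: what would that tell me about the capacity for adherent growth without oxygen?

The four-hour endpoint falls while cultures started at OD600 0.05 are still growing and the surface is only beginning to be colonised. A 60% signal amounts to about three quarters of a doubling. As a rough illustration, doubling every 60 minutes instead of 50 would produce that gap, even if both eventually built identical layers. Matched inocula and repeat days cannot separate rate from capacity.

I could conclude only that less material adheres by four hours without oxygen, with no detectable propionate effect. I'll stain parallel plates at 4, 8, 24, 48 and 72 hours and record planktonic density. A lower plateau would support reduced capacity, whereas catching up would mean slower accumulation.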